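When does a measurement deserve the name we give it?

Cell biologists spin detergent-treated mitochondria and call the pellet "aggregated protein". Yet some membrane protein in that pellet disperses with sonication, and may be loose assemblies or poorly extracted membrane. Counting it all can exaggerate aggregation.

Pharmacologists incubate a greasy drug with liver membranes and call its disappearance "metabolism". Drug also vanishes without being metabolised, to an extent that differs between preparations for unknown reasons. A borrowed control can therefore invent turnover.

Both credit a whole to one of its parts.

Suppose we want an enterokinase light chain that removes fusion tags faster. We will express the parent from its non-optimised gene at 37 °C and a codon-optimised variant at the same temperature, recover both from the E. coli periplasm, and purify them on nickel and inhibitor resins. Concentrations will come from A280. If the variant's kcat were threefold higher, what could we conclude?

| Total | Taken to mean | May also include |
|---|---|---|
| Pellet | Aggregates | Dispersible material |
| Drug lost | Metabolism | Other losses |
| A280 | Active enzyme | Impaired enzyme |

Because kcat is Vmax divided by enzyme concentration, overcounting enzyme depresses it. A poorer parent preparation would make a neutral mutation look beneficial.

Here, we could not credit the mutation. Identical enterokinase proteins can differ three- to fivefold in apparent kcat with gene version and expression temperature, even after inhibitor purification. Misfolding is the probable cause, though the evidence is thin.

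Report such constants as apparent, with mutation and gene background confounded. To separate them, rebuild the variant in the parent's gene, changing only the mutated codons. Keep temperature, host, induction and purification identical, titrate active sites where possible, and judge the difference against the spread of independent preparations.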